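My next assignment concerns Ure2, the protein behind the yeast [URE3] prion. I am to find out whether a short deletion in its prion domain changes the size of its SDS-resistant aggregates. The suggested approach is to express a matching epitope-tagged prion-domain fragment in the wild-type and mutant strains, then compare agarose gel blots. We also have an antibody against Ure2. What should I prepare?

I should first prepare strains with no fragment at all, because a tracer that joins aggregates may also change them. The case I know involves Sup35 in 74-D694 yeast with strong [PSI+]. Deleting residues 98–111 makes the aggregates slightly larger, and a single copy of the matching tagged NM fragment hides that. Other Sup35 alleles are not all affected, and whether Ure2 behaves this way is unsettled, so I need to check here.

I will compare untagged wild type and mutant at matched Ure2 levels with our Ure2 antibody. To assess the fragment, I will put both strains, with and without it, on one gel and repeat with independent cultures. A shift that consistently retains its direction and rough size would let me keep it for sizing only. If there is no reproducible untagged shift, I cannot clear it.

Otherwise, full-length tagged Ure2 is the first thing to try, and it too must reproduce the untagged result. I will start the untagged cultures today and base my answer on them.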